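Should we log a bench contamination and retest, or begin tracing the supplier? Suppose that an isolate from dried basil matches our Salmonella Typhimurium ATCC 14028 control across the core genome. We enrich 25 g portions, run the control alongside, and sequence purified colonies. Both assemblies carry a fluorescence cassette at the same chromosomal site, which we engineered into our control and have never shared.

**Best answer:** You are inferring origin from likeness to a common standard, which can mislead when that standard has relatives living outside. Descendants of 14028 do occur in food, possibly through repeated escapes, and their core genomes can equal those of laboratory stocks. Blaming the bench can then conceal a real source.

That ambiguity requires the isolate to have nothing that distinguishes your stock from those relatives. Yours has your own cassette, at your own insertion site. Engineered markers indicate laboratory origin, and this one identifies the laboratory.

Take the first course. Record the contamination, void the affected run, clean the work area, and test another 25 g portion as usual. This isolate gives you no reason to trace the supplier.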